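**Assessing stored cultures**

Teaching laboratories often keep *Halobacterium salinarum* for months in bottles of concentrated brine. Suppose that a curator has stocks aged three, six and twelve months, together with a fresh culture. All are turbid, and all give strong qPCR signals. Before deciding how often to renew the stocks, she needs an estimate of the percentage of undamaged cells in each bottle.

Propidium monoazide (PMA) suppresses amplification from leaky cells, but performs poorly here because of the salt and, apparently, the S-layer. Dilution alone may lyse healthy cells. Effective treatment requires both spheroplasts and a long PCR product. The combination delays dead-cell amplification by upwards of ten cycles, falling to roughly six without spheroplasting or three with a short product.

1. Suspend the pellet gently in 2 M NaCl, 25 mM KCl and 15% sucrose, which provides osmotic support.
2. Disaggregate the S-layer with 5 mM EDTA for 10 minutes. Fresh rods should become spheres.
3. Prepare matched portions with and without 50 µM PMA, and leave them in the dark for 10 minutes.
4. Expose both to 470 nm light for 40 minutes on ice.
5. Lyse by tenfold dilution in water and amplify about 580 bp.

The percentage intact is approximately 100 × 2^−(S − F), where S and F are the dye-induced Ct delays of stored and fresh cells. F should be negligible, and a heat-killed control should reach ten cycles. Experience is limited to one strain, and aged cells may be delicate, so compare with colonies plated beforehand.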